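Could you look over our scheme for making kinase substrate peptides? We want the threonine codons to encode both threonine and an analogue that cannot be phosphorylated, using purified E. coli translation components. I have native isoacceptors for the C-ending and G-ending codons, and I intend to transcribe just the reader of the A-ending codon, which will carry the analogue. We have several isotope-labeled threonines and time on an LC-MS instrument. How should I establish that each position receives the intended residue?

Transcribe all the competing threonine isoacceptors, and translate with hyperaccurate S12 ribosomes. A codon goes to whichever tRNA competes best, and a fully modified native molecule can beat a correctly paired transcript despite a mismatch. Your G-ending reader is the main concern. Its wobble C can pair opposite A even on these ribosomes, although they reject a wobble G there.

Load a distinct threonine isotopologue onto each transcript. To verify equal loading, derivatize the pool, digest it with nuclease P1 and analyze it by LC-MS. Run a reporter for each codon at 37 °C for 30 minutes, using about 5 µM per tRNA and no free threonine or threonyl-tRNA synthetase. After subtracting natural isotope overlap, calculate each reader's fraction of the total signal. Give each codon to its winner, then confirm the product mass from a combined template.

Repeat with the analogue at 10–15 µM per tRNA, moving any weak reader toward 30 µM. This approach rests on leucine and valine, so let your reporters decide whether threonine splits cleanly.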